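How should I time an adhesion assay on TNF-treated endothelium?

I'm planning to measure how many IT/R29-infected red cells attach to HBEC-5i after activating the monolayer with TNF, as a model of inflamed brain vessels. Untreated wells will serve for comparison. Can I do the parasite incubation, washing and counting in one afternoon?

IT/R29 is a rosetting line, and that affects your schedule. On resting HBEC-5i, an hour with trophozoites gives little beyond background, while rings left overnight and washed by gravity bind some eight times better. That benefit is unproven after TNF and isn't consistent across labs. Try both starts on treated and untreated cells, without rocking, in one medium, alongside binding and nonbinding controls. Wash every slide by propping it face down in warm, bicarbonate-free RPMI for half an hour. Keep your afternoon schedule if both starts bind similarly above background, and go overnight if rings clearly do better.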